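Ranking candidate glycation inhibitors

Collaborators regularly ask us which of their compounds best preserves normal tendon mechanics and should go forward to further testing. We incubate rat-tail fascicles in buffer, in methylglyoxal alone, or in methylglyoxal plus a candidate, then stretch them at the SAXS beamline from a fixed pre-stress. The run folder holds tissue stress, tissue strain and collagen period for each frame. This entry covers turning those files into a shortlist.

A quick ranking by percentage fibril strain can credit a compound with changing how far fibrils reach when it has only changed where they start. Methylglyoxal can take 1–2 nm off the starting period, D₀, against a native extension to yield of a little over 2 nm. A compound that prevents only this shortening could look fully protective while leaving the fibrils abnormally stiff.

1. Compare D₀ across all arms before normalising. This check decides the rest of the analysis. If the shifts are negligible beside the buffer arm's extension to yield, ordinary strain will serve.

2. Otherwise, plot every fascicle's stress against absolute D. Subtracting each D₀ would hide the different starting points again, and using the buffer D₀ throughout would give loaded fibrils negative strains.

3. Read D at tissue yield, using a 0.2% strain offset so that all arms share an endpoint. Inspect the peaks and fit split ones with two Gaussians, because one value blends loaded and relaxing fibrils.

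4. For each arm minus buffer, calculate Δextension = ΔD_yield − ΔD₀, with a confidence interval for each term. This shows whether a compound protects the starting period, the period at yield, or both.

5. Divide tissue stress by 0.74, the approximate fibril area fraction, assuming negligible matrix load. Take the maximum slope of this smoothed stress against D as stiffness, in MPa/nm. Unlike modulus, it contains no factor of D₀.

6. Include batch in every comparison, because stress differences of around a third between batches could reorder the list.

7. Shortlist the compounds that keep D₀, D_yield and stiffness closest to buffer. Supply percentage strain as a secondary column, since it still describes extension from mounting.

Tell collaborators that matching periods do not prove matching molecular strain. Evidence for the shortening is limited and comes from very high doses, so repeat step 1 whenever conditions change.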